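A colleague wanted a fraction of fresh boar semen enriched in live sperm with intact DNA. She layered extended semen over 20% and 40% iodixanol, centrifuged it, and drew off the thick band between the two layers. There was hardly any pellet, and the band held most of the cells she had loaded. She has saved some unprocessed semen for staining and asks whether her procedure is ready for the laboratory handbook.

It is not ready, because a thick band shows recovery without showing selection. In stallions, dead and DNA-fragmented sperm float on 40% iodixanol along with intact ones. That layer is only a cushion. The populations part at about 30% (1.163 g/ml), with damaged cells on the denser side.

Those boundaries rest on a few horses, so she must recalibrate for boars. She should spin semen over single layers from 20% to 60%, take the lowest concentration at which passage levels off as her cushion, and then test lighter layers to bracket the good cells. Finding their dense boundary matters most.

The equine recipe is her starting point. Dilute gel-free semen 1:1 with warm extender, then 1:1 with 60% iodixanol. Place 2 ml of this 30% mixture above 2 ml of 40% and beneath 2 ml of 20%. Spin at 1,000 × g for 20 minutes at room temperature and collect the 20%/30% interface.

Before writing it up, she should compare fragmentation, viability, motility and morphology in every band with unprocessed semen. Damage should gather in the lowest band.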